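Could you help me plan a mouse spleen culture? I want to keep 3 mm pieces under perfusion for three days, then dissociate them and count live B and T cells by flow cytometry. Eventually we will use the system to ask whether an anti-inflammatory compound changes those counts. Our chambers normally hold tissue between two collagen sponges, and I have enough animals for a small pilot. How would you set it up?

Use the pilot to choose your mount. Human tonsil and adenoid shed immune cells and lose viability when perfused between sponges, and they fare better on both counts in 0.5% agarose. That advantage has not been established for mouse spleen, but a similar loss would remove the very cells you are counting.

Take at least three mice. Count live cells in fresh pieces from each spleen, and divide the remaining equal-sized pieces between sponges and agarose. To embed, cover four pieces per chamber with 300 µL of 0.5% agarose at 40 °C and let it set. Give both mounts identical medium and flow.

On day three, count live cells per piece. Counting the medium would miss cells caught in the sponge or gel. The tissue count tells you how much was lost, though it cannot tell you why.

If both mounts fall far below the same animal's fresh tissue, revisit handling and flow before adding your compound. Otherwise, adopt the mount that keeps more live cells, and stay with sponges if they tie.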